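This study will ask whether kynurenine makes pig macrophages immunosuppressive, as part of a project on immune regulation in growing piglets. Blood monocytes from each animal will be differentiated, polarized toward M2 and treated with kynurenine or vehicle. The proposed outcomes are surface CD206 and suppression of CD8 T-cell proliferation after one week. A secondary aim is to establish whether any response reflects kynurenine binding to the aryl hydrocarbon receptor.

Timing. A one-week comparison alone will not support a finding of inactivity. In mouse M2 macrophages grown with GM-CSF, kynurenine's effects largely emerge at days 9–10 and require metabolism through kynurenine 3-monooxygenase (KMO) and kynureninase. Because porcine kinetics could differ, we will sample at days 6–7 and 9–10, adding a later harvest if medium measurements show slow conversion.

Groups. Each animal's cells will receive vehicle, 20 µM kynurenine or 20 µM of its downstream product quinolinate, each with and without the KMO inhibitor UPF648. Suppression assays will use five T cells per macrophage.

Contrasts. Within each animal, harvest and inhibitor condition, we will subtract the vehicle value from each metabolite's value. The primary contrast will be kynurenine against vehicle at the late harvest.

Interpretation. The block will count as valid only if it lowers quinolinate in kynurenine-treated medium and preserves viability. If it reduces kynurenine's effect while sparing quinolinate's, we will classify the response as conversion-dependent. We will pursue direct receptor action only for a response that survives a valid block.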